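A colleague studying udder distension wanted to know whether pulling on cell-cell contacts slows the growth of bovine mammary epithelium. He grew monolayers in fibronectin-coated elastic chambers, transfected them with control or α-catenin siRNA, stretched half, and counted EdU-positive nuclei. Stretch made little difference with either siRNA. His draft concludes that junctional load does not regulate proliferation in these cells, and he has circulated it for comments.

The conclusion is premature. Deforming the membrane also pulls on matrix adhesions, which can stimulate proliferation through focal adhesion kinase (FAK), even in monolayers with hardly any visible focal adhesions. That stimulus can conceal a junctional brake, leaving no net decrease for the knockdown to abolish. Both the stretch comparison and the knockdown need repeating with FAK blocked.

1. Prepare paired static and stretched chambers for vehicle, FAK inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA.
2. Culture at confluent density for about 40 hours in normal calcium.
3. Give the inhibitor two hours before stretching and leave it in, including in the static partners. Begin at 10 µM PF-573228, then find the lowest dose that blocks the FAK response while preserving attachment and countable labeling.
4. Maintain 20% uniaxial stretch for six hours, then for two more with 10 µM EdU.
5. Image FAK phospho-Tyr925 at the basal plane of parallel chambers. Stretch should raise it, and the drug should prevent the rise. If neither FAK nor EdU responds, verify that the cells actually deform.
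6. For each group in each experiment, calculate R = stretched EdU-positive fraction / static fraction. Compare log R across at least four independent experiments.

A concealed brake predicts R near one with vehicle, below one with inhibitor alone or with control siRNA, and near one with inhibitor plus α-catenin siRNA.

For corroboration, activate RhoA without stretch and confirm that vinculin gathers at junctions rather than matrix adhesions. Growth inhibition should vanish in isolated cells or at about 40 µM calcium, although partial α-catenin knockdown may spare it. Limit blebbistatin controls to about eight hours, since a full day can fragment nuclei.

Support for this interpretation is narrow, lacks direct junctional force measurements, and is mixed across laboratories. Some epithelia divide more under junctional load, so he should establish the direction in mammary cells and confirm it by blocking FAK another way.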